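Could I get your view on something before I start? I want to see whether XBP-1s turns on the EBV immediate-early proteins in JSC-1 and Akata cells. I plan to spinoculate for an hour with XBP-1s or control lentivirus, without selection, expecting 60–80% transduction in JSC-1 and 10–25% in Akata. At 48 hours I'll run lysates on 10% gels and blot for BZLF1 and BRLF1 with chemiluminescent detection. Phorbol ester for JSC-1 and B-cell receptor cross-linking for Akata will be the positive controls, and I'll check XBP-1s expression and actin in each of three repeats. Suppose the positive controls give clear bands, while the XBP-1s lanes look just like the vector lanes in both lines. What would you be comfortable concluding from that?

Any signal must pass from transduced cells, through XBP-1s expression and viral transcription, into a lysate pooled with untransduced cells. Forty-eight hours should allow this, and both viral proteins resolve on a 10% gel. The positive controls show that they survive extraction, transfer and detection.

The main loss is dilution. In JSC-1, 60–80% transduction costs less than twofold. In Akata, it costs four- to tenfold, so a response per transduced cell matching receptor cross-linking would give roughly 10–25% of the control band. That should be visible against a low background, but a considerably weaker response might not be.

The blot could likewise miss trace induction in either line. However, these proteins reinforce their own and each other's expression, so cells that really switch tend to make plenty. Insensitivity could conceal a few responding cells, but is unlikely to conceal efficient reactivation. A dilution series of positive-control lysate would define that limit.

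Finally, XBP-1s can induce KSHV's RTA in JSC-1, which may antagonise EBV reactivation. This limits generalisation from that line, although agreement with KSHV-free Akata makes it less likely to be the whole explanation.

With XBP-1s expression confirmed, the comfortable conclusion is that XBP-1s alone does not detectably induce BZLF1 or BRLF1 protein at 48 hours in these inducible lines. The evidence is stronger for JSC-1, and would be tightened in Akata by staining transduced cells for BZLF1. Weak promoter activation, or cooperation with another signal, remains possible.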